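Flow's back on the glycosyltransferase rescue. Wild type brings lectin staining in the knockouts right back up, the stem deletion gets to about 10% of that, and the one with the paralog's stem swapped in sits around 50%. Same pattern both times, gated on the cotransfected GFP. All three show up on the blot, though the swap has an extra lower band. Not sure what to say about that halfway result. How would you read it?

I'd read it as a real partial rescue: the paralog's stem can do at least some of the native stem's job. I wouldn't yet attribute the missing half to a sequence-specific function, because the lower band suggests you may have less intact enzyme in the Golgi.

These are the explanations I'd weigh:

1. The swap is being cleaved. Stems are common cleavage sites in glycosyltransferases, and you may have imported one or created one at a junction. Quantify the full-length band alone, and blot concentrated medium with an antibody or tag that detects the catalytic domain. More released enzyme would support this, and I'd then shift the junctions or use another paralog's stem.

2. Some of it is stuck in the ER or mislocalised. The lower band could be an immature or underglycosylated form. If the bands merge after PNGase F, the difference is N-glycans, whereas a persistent gap favours cleavage, though O-glycans can also cause one. Add Endo H and a Golgi costain, and restore a few native residues beside the catalytic domain if it is retained.

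3. The new stem may be too long or too short. Compare predicted structures, since helices and flexible chains of equal residue count differ in reach. If yours is helical, try Gly-Ser linkers of a few residues, about half the native count and the full count. Judge by the best, since one full rescue at comparable, nonsaturating expression shows that activity doesn't need the native sequence.

4. The native stem contributes something specific, such as partner binding or positioning within the Golgi. This becomes the best reading if the gap remains across lengths and at equal amounts of intact, Golgi-localised enzyme. Half-stem swaps would then map it.

First, though, reopen the flow files. A single population at 50% suggests reduced function per cell, while two peaks suggest that only some cells are rescued. Then compare lectin signal across low, medium and high GFP. If the swap catches up at high GFP, extra enzyme can compensate. Lectin staining saturates, so half the signal could mean much less than half the activity, and a wild-type DNA titration in your third repeat would calibrate that.

For now, I'd write: "The paralog stem partially restored lectin staining (about 50% of wild type, versus 10% for the deletion, in two experiments). An additional lower band may reflect cleavage or altered glycosylation."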